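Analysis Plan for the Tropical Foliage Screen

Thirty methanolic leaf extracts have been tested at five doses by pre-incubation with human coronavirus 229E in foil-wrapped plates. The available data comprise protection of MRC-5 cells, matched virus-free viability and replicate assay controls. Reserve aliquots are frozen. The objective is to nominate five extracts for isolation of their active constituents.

Selection will rest on protection unexplained by pheophorbide A. Traces of this widespread chlorophyll product can account for an entire hit despite dark incubation, making raw rankings misleading.

We will quantify it in all extracts by HPLC at 650 nm against an authentic standard. Three independent titrations of the pure compound, matching the screen's virus, cells and lighting, will be fitted to P(c) = c^h / (EC50^h + c^h), where P is fractional protection and h is the slope. Because findings elsewhere are inconsistent, the analyst must check whether the pigment is active at our concentrations.

Excess will equal observed protection minus P(dose × pigment mass fraction). We will evaluate it at the lowest strongly protective, non-toxic dose of a dose-dependent series, diluting further wherever predictions approach saturation. Extracts will qualify with protection above 80% and significantly positive excess, allowing for both assay and prediction error. The five largest excesses will advance, with lower effective dose settling ties.

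We will recalculate excess after partitioning and fractionation. It will indicate priority only, since tannins, other chlorophyll derivatives or synergy could produce it.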